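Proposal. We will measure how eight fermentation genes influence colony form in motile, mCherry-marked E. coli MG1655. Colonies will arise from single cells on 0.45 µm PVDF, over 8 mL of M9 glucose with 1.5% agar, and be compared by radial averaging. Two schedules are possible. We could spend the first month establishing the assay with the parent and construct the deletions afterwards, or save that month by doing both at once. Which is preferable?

Review. The choice turns on whether the parent is likely to change, and I notice that it is a self-propelled organism growing on something other than the gel. We tend to credit a whole assembly with the properties of its base. Yet a base that prevents movement on its own surface may do nothing to prevent it on a covering, and uncontrolled movement makes shapes irreproducible.

On this membrane and medium, closely related K-12 cells do move, making colonies uneven and variable within a day, and your motile MG1655 is likely to do the same. Subtle fermentation phenotypes could vanish in the radial averages. The faster schedule would thus leave you with eight strains that all needed further engineering.

I recommend the first schedule, with the month spent on a new parent, because 1.5% agar will not hold flagellated E. coli still on a filter. Delete fliC from the marked strain. This is enough for reproducible, axially symmetric colonies, so don't also remove phase-variable adhesins such as flu or fimA, which may contribute to the shapes you want to measure. Image the old and new parents at 24 hours, verify that the ΔfliC height profiles agree across directions, and overlay independent replicates. Then make the eight deletions in that background, and compare each with the ΔfliC parent.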